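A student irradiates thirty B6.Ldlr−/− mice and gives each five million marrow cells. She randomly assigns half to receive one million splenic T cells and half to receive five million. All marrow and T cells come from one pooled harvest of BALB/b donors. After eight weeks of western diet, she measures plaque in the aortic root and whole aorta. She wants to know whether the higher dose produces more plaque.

**1. What would a hasty verdict of "confounded by donor strain" get wrong?**

It would discard a valid comparison. That objection applies when one group receives BALB/b marrow and another receives B6 marrow. Plaque macrophages come from the graft, and the resistant BALB background can apparently outweigh the harm done by alloreactive T cells. Such experiments need each donor's marrow tested with and without T cells.

**2. Which fact settles the matter here?**

One BALB/b harvest supplied every mouse. Inherited susceptibility is therefore equal across the groups and cannot explain a difference between them.

**3. How should she analyze her measurements?**

She should compare the groups directly. At each site, she subtracts mean plaque area at the low dose from mean plaque area at the high dose and reports a Welch confidence interval. An interval wholly above zero supports more plaque at the higher dose. She should also inspect weight, survival and cholesterol before proposing a mechanism. Laboratories disagree about how alloreactivity affects plaque, so she should check her answer with a second harvest.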